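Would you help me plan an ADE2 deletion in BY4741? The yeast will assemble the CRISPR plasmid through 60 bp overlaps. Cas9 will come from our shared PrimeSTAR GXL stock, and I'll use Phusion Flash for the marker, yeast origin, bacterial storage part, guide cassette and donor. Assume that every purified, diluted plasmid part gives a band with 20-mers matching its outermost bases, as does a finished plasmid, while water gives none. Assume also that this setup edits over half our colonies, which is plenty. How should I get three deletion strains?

Go ahead with those fragments and your usual enzymes.

The case that calls for a change is a plasmid part that will not re-amplify from its extreme ends, typically a Cas9 cassette made with Phusion Flash. That cassette assembles poorly, and cells with incomplete plasmids still grow if they have the marker and origin. One would then remake the plasmid parts with PrimeSTAR GXL. On your description, every part already amplifies from its ends with sound controls, and your editing is adequate. You have nothing to remake and no further fragment test to run. Phusion Flash is also fine for the donor.

1. Measure the DNA concentrations and combine 50 fmol of each plasmid part. That is about 33 ng per kilobase, so a 5 kb piece needs about 165 ng.
2. Add 500–1000 ng of the deletion donor.
3. Grow BY4741 to mid-log phase in rich medium with extra adenine, then harvest and wash the cells.
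4. Mix the cells with the DNA, lithium acetate, PEG and denatured carrier DNA. Heat-shock them at 42 °C for 45 minutes.
5. Pellet the cells and remove the mixture. Allow recovery in rich medium if your marker confers drug resistance, then spread them on selective plates containing adenine, which the mutants will need. Keeping the adenine low helps their red color develop.
6. Incubate at 30 °C for about three days.
7. Pick about eight red colonies and genotype them with primers outside the donor's homology arms, using the parent strain for comparison. For your records, calculate efficiency as edited colonies over total colonies, counting the white ones too.
8. Streak three confirmed clones to single colonies and sequence across the deletion.

Finally, grow those three without selection, identify isolates that have lost the plasmid marker, and freeze them as your deletion strains.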